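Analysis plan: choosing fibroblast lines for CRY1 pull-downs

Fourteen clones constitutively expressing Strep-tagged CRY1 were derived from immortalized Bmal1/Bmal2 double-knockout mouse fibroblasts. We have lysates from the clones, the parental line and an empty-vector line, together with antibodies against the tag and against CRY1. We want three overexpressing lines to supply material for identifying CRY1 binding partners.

We will select clones by increased total CRY1 on western blots. That criterion can mislead when added CRY1 inhibits CLOCK-BMAL1, thereby lowering endogenous CRY1 and the PER proteins that stabilize it. These fibroblasts lack both BMAL proteins, so the transgene has no such complex to inhibit. The feedback is absent, and an ordinary abundance screen suits our need for plentiful bait.

1. Clones and controls will be grown as adherent cultures and collected at similar density. The baseline will be the knockout parent, because wild-type cells may have a different starting level of CRY1.
2. A tag blot will establish which clones make a product of the expected size. Clones showing no product, or mainly fragments, will be removed.
3. Equal amounts of lysate will be probed with anti-CRY1. A dilution series will confirm that the signals lie within the linear range, and each membrane will carry both controls.
4. We will subtract background, add the tagged and endogenous bands, and divide by the lane's total protein stain. Fold expression is this normalized value divided by the corresponding parental value.
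5. Clones whose totals do not exceed the spread of control replicates will be set aside. The remainder will be measured in three separate harvests and ranked by mean fold expression.
6. The leading clones will be retested after several passages and after thawing. We will also confirm that the tagged protein remains soluble in the pull-down buffer and binds the resin.
7. The three highest stable expressers that pass these checks will be banked. The identity of any copurifying proteins will not influence the choice.

DBP repression will not be required, since that readout depends on the activator these cells lack. We will report the selected lines as overexpressing CRY1 and give the measured fold increase for each.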